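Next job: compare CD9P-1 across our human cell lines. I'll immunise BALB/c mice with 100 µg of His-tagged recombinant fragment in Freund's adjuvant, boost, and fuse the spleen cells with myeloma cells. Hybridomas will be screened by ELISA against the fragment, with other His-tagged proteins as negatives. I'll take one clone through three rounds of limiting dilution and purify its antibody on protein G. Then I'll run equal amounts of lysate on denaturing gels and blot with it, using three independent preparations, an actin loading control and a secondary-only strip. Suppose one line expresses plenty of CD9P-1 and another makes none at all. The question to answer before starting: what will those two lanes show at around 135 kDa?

The ELISA selects for binding to the fragment, and the other His-tagged proteins weed out clones against the tag. Three rounds of limiting dilution should leave a single antibody. Immunising with a recombinant fragment in Freund's commonly yields antibodies to linear epitopes, so recognition of the denatured protein on a blot is a reasonable expectation.

Could the antibody also bind an unrelated protein and put a false band in the negative lane? The secondary-only strip would not reveal that, since it only tests the secondary. However, such a protein would have to carry a close mimic of this one epitope, be abundant enough to detect, and also happen to run near 135 kDa. Monoclonals do sometimes give stray bands, but these can fall anywhere on the gel, and nothing here points to one at this position. That coincidence is too unlikely to change the prediction, and the line that makes no CD9P-1 would itself expose it.

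Full-length, glycosylated CD9P-1 runs at about 135 kDa, whatever the size of the immunising fragment, and its sugars may broaden the band a little. Actin should be comparable between lanes, and the secondary-only strip should be blank in that region.

Across all three preparations, expect a clear band at around 135 kDa in the expressing line and no band at that position in the line that makes none.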